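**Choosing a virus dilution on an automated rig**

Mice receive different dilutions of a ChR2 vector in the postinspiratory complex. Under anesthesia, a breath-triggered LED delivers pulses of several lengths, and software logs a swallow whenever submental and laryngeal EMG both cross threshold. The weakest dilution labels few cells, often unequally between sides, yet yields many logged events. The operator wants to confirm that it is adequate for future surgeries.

**Likely problem:** The usual approach is to trust the event count, but thresholds ignore coordination. Sparse, uneven expression can recruit both muscle groups with the laryngeal peak first, in bursts that stay inside the pulse and stretch with it. The software logs these as swallows.

**Fix:** Export the traces and calculate lag as laryngeal peak time minus submental peak time. Fit burst duration against LED duration for each animal and pattern, then relabel the trials.

- Swallows have a positive lag, continue beyond short pulses, and give a flat fit.
- Atypical mixed responses have two clear bursts, a negative lag, and a rising fit.
- Laryngeal activation tracks the pulse and is mainly laryngeal.
- Trials without evoked bursts count as no response.

Flag borderline traces, and verify that water-evoked swallows pass. Judge each dilution on true swallows, listing atypical animals separately.

**Limits:** Support for this pattern is limited, and no cell count guarantees normal swallowing. Compare your own classifications with blinded counts from each side before settling on a dilution.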